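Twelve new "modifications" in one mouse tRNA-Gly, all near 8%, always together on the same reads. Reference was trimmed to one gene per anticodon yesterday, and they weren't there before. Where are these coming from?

They are almost certainly reads from another tRNA-Gly gene that was removed from the reference yesterday. With their true match gone, they align to the closest remaining gene, and every sequence difference looks like a modification. That explains both the linkage and the shared 8%, which is the other transcript's share of the reads. Real modifications generally give different mismatch rates and would not travel together so perfectly.

To confirm, take the consensus of the reads carrying all twelve changes and search it against the full mouse GtRNAdb set, or look up those read IDs in the old alignment. Expect a near-perfect match to a deleted entry. Twelve differences is a lot, so check other anticodon families too, and search the genome if nothing matches.

Restore the full reference, collapse only identical mature sequences, and remap. If you want results per anticodon, sum the counts after alignment, but keep calling mismatches against each distinct transcript. Rerun everything analyzed with the trimmed reference, since a missing gene that differs at just one position will produce a much more convincing false modification.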